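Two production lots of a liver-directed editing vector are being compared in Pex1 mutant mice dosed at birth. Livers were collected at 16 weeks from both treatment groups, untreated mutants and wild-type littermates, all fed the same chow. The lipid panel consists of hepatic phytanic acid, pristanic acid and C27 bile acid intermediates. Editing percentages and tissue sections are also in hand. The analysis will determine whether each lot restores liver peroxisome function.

We will expect every lipid on this panel to approach wild type with adequate correction, and we will treat persistent elevation as a sign of incomplete rescue.

That reading would be unsafe for C26:0-lysophosphatidylcholine, a minor pool with separate turnover that can remain high for months in a successfully treated liver. Our panel contains only lipids that respond directly to hepatic peroxisome function. Phytanic and pristanic acids derive from food and are degraded by corrected hepatocytes, while C27 intermediates are both made and processed in the liver. No endpoint therefore needs to be set aside.

After confirming that each analyte separates the control groups, we will calculate rescue for each lot as (untreated mean − treated mean) / (untreated mean − wild-type mean). We will obtain 95% confidence intervals by resampling animals within groups, and report the difference between lots in the same way. Values near one will support restored function. A lot with low rescue will be examined for low editing and residual histological damage.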